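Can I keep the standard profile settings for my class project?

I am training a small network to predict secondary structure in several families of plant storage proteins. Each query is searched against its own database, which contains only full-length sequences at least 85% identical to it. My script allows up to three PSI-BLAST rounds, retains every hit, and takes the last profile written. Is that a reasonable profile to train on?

Best answer: Taking the last profile is customary, and its weakness is that later rounds can recruit distant relatives with different local structure. With a broad database, pairing the first two profiles can therefore predict better. Your databases contain no distant relatives, though. At 85% identity, the first pass should find everything and the search should promptly converge, so keep your last profile. You can confirm this in the hit lists. Should you move to UniRef90, test the pairing on held-out chains, as experience with it varies between labs.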